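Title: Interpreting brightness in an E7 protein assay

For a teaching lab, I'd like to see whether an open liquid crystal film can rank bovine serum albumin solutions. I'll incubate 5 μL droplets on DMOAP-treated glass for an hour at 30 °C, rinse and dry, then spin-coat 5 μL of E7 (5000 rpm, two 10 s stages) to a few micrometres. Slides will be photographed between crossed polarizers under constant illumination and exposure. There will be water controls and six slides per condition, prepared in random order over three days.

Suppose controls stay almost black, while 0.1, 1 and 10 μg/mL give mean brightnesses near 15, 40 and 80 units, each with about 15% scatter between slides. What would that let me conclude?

An open film has no spacers to set its thickness, and brightness between crossed polarizers depends on thickness as well as molecular orientation. With E7's birefringence of about 0.2, a few micrometres of tilted material gives appreciable retardation, so differences in coating could change a slide's brightness or colour.

To create a false ranking, though, thickness would have to track protein concentration. You are using the same volume and spin programme throughout, and random preparation order spreads any day-to-day drift across conditions. The protein left after rinsing is at most nanometres thick, and is unlikely to alter the thickness of a micrometre-scale film much. Random coating variation is already included in your 15% scatter, which amounts to about 2, 6 and 12 units, against gaps of 25 and 40 units between means. With six slides, each mean has a standard error of about 6%. Thickness variation is therefore too small to upset the order.

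The dark controls also fit the expected mechanism. DMOAP and the air surface both align E7 perpendicular to the glass, and that arrangement looks black at any of these thicknesses. Adsorbed albumin masks the DMOAP and disturbs the alignment, so more protein gives more bright area and more transmitted light.

You could conclude that the open film detects BSA at 0.1 μg/mL and reliably ranks these three concentrations under your conditions. Even single slides should usually fall in the right order, which suits a teaching lab well. The response is not proportional to concentration, since each tenfold step raises brightness only about two- to threefold. Have students plot brightness against log concentration and place unknown BSA solutions between standards prepared alongside them, treating the result as a semiquantitative estimate within 0.1–10 μg/mL.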